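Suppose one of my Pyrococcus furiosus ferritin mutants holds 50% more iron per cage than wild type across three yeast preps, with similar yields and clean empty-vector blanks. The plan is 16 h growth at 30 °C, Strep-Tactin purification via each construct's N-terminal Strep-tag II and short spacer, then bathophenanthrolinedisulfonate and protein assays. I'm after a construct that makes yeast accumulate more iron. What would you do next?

My first thought is about what else could produce 50% more iron per cage. Clean empty-vector blanks argue against iron from the resin, buffers or yeast proteins, and similar yields make it unlikely that the mutant simply shares the same iron among fewer cages.

I do wonder about the tag, since each cage carries 24 copies that could conceivably disturb assembly or iron entry. But ferritin's N-termini face outwards, Strep-tag II is only eight residues on a spacer, and the ferroxidase sites lie within the helical bundles. Wild type carries the same tag, so it would have to affect the two proteins very differently to create this gap. That seems unlikely, and if I keep the tag in the final construct, its performance with the tag is what matters anyway. I wouldn't spend time removing it.

The more relevant question is how much of the cell's iron these cages hold. As a rough illustration, if wild-type ferritin holds a tenth, a 50% gain adds only 5% to the total, whereas if it holds half, the gain is 25%. Both figures assume that the cell replaces the iron it loses to ferritin. Yeast increases uptake when available iron falls, so I would expect some net gain, although part could come out of vacuolar stores. Purified protein can't tell me the size of that gain.

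I would therefore take this mutant forward as a better iron loader and measure whole-cell iron next. I'd grow mutant, wild-type ferritin and empty-vector strains for the same 16 h at 30 °C in the same medium, with and without added iron. After washing with EDTA to remove surface iron, I'd acid-digest the pellets and measure iron by ICP-MS, or by bathophenanthrolinedisulfonate after neutralisation and reduction. If iron per cell or per dry mass exceeds that of the wild-type ferritin strain with comparable growth, this is the construct to use.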